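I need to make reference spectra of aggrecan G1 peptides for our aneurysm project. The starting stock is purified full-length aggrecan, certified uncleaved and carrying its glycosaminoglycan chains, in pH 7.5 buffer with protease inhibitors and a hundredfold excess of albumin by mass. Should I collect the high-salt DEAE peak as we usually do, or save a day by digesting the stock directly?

I would be discarding fractions before measuring one small region of a molecule. That costs signal if the region can part company with whatever gets collected. A crab's storage organ can lose most of one hormone in dissection because the little patches holding it break off. In aneurysm extracts, G1 has often been cut from the charged chains, and so much elutes early that fractionation weakens its peptides.

That requires cleavage, however, and this stock is intact. Its G1 is covalently joined to the chain-bearing core and must go wherever the core goes. Albumin elutes at lower salt, whereas in a direct digest it would make up nearly all of my injection.

I'll use the column in the ordinary way, then desalt, deglycosylate and trypsinise the high-salt peak.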